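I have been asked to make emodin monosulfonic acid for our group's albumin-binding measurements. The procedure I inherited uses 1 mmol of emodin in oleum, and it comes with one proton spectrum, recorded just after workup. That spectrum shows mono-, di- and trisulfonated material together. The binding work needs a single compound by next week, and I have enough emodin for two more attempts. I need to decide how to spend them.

Most people would first try weaker oleum or a painstaking separation. Both choices treat that spectrum as final, yet sulfonation runs backward once the excess sulfur trioxide is gone, presumably through acid-catalyzed hydrolysis.

My instinct says that only the most crowded, activated position would lose its group without heat, leaving me with plenty of disulfonic acid. But ranking positions only suggests which group goes first. It cannot say where the losses end. For emodin, the di- and trisulfonated compounds both vanish in roughly three hours at room temperature, and essentially one monosulfonic acid remains. I can get my selectivity after the reaction.

1. I will stir 1 mmol of emodin in about 8 mL of oleum for 24 hours at room temperature, pour it carefully onto ice, extract with ethyl acetate, dry and evaporate.
2. I will run a proton spectrum at once and write down the time since the quench.
3. I will stir the entire residue in acetonitrile/hexane at room temperature. This is the step that matters most. I will skip any base wash or exhaustive drying, which could slow it.
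4. At one and three hours, I will sample both layers and any solid, so that movement between phases cannot fool me. Mole fractions follow from xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), with I a resolved integral and n its proton count. An internal standard will show whether product really accumulates, while returning emodin would mean I have gone too far.
5. Once the polysulfonated peaks are gone, I will run silica with 10:1 ethyl acetate/ethanol.
6. I will look for three aromatic protons and [M−H]⁻ at m/z 349.00, then locate the group by two-dimensional NMR.

The separate roles of solvent, acid and water are untested, so I will keep these conditions and let the spectra tell me when to stop.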